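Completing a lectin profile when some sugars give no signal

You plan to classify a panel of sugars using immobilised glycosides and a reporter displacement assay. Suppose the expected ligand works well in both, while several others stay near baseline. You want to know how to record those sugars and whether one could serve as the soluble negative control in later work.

Possible cause: These sugars may really be weak, or they may bind away from the reporter in pockets that exclude the tethered form. The lectin PHL binds galactose this way, about as tightly as fucose. Its prevalence elsewhere is unknown, and repeating either assay won't distinguish the possibilities.

Action: Test the free sugars by isothermal titration calorimetry, with the expected ligand as a positive control. At 25°C, deliver twenty 2 µL injections of 20–50 mM sugar into 50 µM buffer-matched protein, and subtract sugar-into-buffer heats. Adjust to reach severalfold above Kd. When stoichiometry won't fit, confirm that Kd is stable across several plausible fixed values. Retry flat runs at another temperature, since binding can generate little heat.

Decision: If both runs are flat, record no detectable binding across the tested range, and use the sugar as a control within it. If it binds, record the Kd and calculate occupancy, [sugar]/(Kd + [sugar]), at your highest working concentration. Choose a different control whenever that fraction is appreciable.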